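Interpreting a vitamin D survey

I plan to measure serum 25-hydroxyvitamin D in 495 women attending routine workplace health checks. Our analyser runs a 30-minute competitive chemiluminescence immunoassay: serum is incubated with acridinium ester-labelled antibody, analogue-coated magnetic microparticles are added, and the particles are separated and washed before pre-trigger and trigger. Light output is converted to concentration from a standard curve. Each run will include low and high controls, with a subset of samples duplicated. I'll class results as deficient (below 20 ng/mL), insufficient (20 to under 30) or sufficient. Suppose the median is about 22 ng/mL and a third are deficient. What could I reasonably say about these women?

Let's start with what makes the light. Vitamin D from the serum occupies the labelled antibody, the particles capture the antibody left free, and we measure what remains on them. More vitamin D means less light, so anything that dims the flash would make a woman look better supplied than she is.

Could bilirubin do that? It absorbs blue light, close to where acridinium emits. But we wash the particles before triggering, so the pigment has essentially gone before any light is produced. It is present during binding, although we would expect any appreciable disturbance there to need concentrations seen in marked jaundice. Most women at workplace checks will be around 1 mg/dL or below, and a few unusual samples would barely move the median of 495.

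Now let's draw the distribution and mark the cutoff. Our median is only 2 ng/mL above 20, so many women sit near the line. If a sixth of them fall between 20 and 22, a calibration shift of 1 ng/mL moves roughly eight percent of the group across it. That makes the exact prevalence somewhat assay dependent. To bring the median up to sufficiency, though, we would have to be reading more than a quarter too low, which is unlikely with a validated assay and acceptable controls.

So we can reasonably say that low vitamin D status, by the stated cutoffs, is common in these women. About 165 are deficient, or 33%, with a 95% sampling interval of roughly 29 to 38%, and the median woman falls in the insufficient band, so more than half are below 30 ng/mL. We should name the assay and sampling season, and present this as the biochemical status of women attending these checks, without inferring bone disease or a national prevalence.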